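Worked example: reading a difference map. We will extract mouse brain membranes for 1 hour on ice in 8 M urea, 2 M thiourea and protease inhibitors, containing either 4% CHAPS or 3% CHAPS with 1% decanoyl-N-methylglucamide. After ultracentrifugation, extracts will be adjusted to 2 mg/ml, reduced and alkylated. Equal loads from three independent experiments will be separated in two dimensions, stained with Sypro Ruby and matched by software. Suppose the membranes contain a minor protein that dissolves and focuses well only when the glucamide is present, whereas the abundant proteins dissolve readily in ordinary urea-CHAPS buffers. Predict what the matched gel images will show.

I notice that two things change between these buffers: the glucamide goes in, and CHAPS drops from 4% to 3%. Could the drop produce spot differences of its own? It would have to leave the extract short of detergent. But 3% CHAPS is about 49 mM, several times its critical micelle concentration even allowing for urea raising it, and it lies within the usual working range. Total detergent also stays at 4%. A few borderline proteins might shift slightly, but I would not expect readily soluble ones to disappear, and the minor protein is stipulated to need the glucamide.

I also wonder whether adjusting both extracts to 2 mg/ml could distort the comparison. That would matter if one buffer extracted much more total protein. Here the abundant proteins dissolve in both and dominate the total, so the adjustment is nearly the same and cannot cancel a selective gain.

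I therefore predict largely superimposable maps, with the abundant spots at matching positions and similar intensities. Provided it is within the gel's separation and detection range, the minor protein will appear as an extra focused spot, or short charge train, on the glucamide gels in all three experiments. With CHAPS alone, that position will be empty or show only a faint smear.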